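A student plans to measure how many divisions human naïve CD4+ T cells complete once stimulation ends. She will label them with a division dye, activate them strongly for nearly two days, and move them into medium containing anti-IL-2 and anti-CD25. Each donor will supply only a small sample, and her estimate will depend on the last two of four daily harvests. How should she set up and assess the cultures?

The crucial harvests come late, when IL-2 blockade will have cost many cells.

**What should she add?** After 42 hours of activation, she should add 31.6 U/mL IL-2 alongside the blockers MQ1-17H12 and basiliximab.

**Wouldn't withholding IL-2 be safer?** No. With these blockers, that dose improves survival without detectably extending division, so withholding it wastes cells.

**What should she check?** She should divide each generation's absolute live count by 2^i, where i is the generation number. If these corrected counts give a higher total and the same mean generation as blockers-only wells, she should use the supplemented cultures.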